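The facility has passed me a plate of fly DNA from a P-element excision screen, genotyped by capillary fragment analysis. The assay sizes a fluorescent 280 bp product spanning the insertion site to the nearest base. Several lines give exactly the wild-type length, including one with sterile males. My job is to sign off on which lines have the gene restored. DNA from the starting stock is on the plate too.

Single-base resolution only helps me between the primers. A line without any remnant could still have a few bases added or missing 1–2 kb away, although nobody knows how commonly.

Before signing, or blaming the sterility on another locus, I will sequence tiled amplicons over the complete gene and promoter, including at least 2 kb on each side of the site. The starting stock gets identical treatment so I can subtract inherited variants. I will confirm whatever remains with a new PCR. Until then, my report says "local length normal, flanks unsequenced."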